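When two routes lead to one outcome, removing either can change surprisingly little.

Lidocaine makes isolated mouse nerves release a peptide. At 10 mM, release needs two ion channels. At 30 mM, another mechanism drives release even from nerves lacking both, and the channels seem dispensable.

Lamins, the proteins that line the nucleus, stay in place by assembling into a mesh and often by a lipid anchor too. A mutant that assembles badly can look normally positioned because its anchor still holds.

In both cases, the measurement records an outcome without revealing what sustained it.

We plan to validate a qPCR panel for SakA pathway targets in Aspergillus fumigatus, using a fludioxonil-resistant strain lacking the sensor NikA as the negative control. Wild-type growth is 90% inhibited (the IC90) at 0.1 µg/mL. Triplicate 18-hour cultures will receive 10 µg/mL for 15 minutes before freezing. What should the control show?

This control also removes one input and reads only the output, so it will be blank only if nothing else feeds the pathway. NikA corresponds to the channels or to lamin assembly, and the transcripts to peptide release or position. The planned dose is 100 times the IC90, where a second input operates. Expect induction, weaker than in wild type, which could get good primers rejected as nonspecific.

Unlike the lamin anchor, this input is unidentified and cannot simply be removed. As with lidocaine, it can be avoided by dose: signaling requires NikA at 1 and 10 times the IC90, but partly bypasses it at 100 times, even in a resistant strain.

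1. Confirm the wild-type IC90, treating plate values as a rough guide for liquid culture.
2. Give both strains vehicle and 0.1, 1 and 10 µg/mL.
3. Compare each with its own vehicle control and with untreated wild type.
4. Validate the panel at the lowest dose that clearly induces wild type while the mutant stays flat.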